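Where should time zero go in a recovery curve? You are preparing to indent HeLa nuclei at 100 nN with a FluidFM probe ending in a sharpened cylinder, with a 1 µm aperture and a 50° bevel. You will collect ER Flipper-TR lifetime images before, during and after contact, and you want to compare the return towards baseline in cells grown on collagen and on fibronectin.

Set time zero at retraction, as you normally would. That choice misleads when a pyramidal probe is pulled out of a deeply indented HeLa nucleus, because lifetime then climbs above its in-contact value. Your probe is a sharpened cylinder, with which lifetime stays level or drops slightly on withdrawal, so you need no second probe shape for comparison.

Use one hold time and one retraction speed on both coatings. Extract the long lifetime from a two-exponential reconvolution, with the short component fixed within each image. Treat the ER, envelope and contact site separately, subtract each region's pre-contact value, and plot the remainder against time since retraction. Fit a relaxation where the data show a decline. A first point level with the end of the hold is normal for this probe.

When reporting, avoid claiming that the membranes stayed intact, since cylinders deform the nucleus more than pyramids and puncture at lower force. Keep your probe and compare the two coatings with curves timed from retraction.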